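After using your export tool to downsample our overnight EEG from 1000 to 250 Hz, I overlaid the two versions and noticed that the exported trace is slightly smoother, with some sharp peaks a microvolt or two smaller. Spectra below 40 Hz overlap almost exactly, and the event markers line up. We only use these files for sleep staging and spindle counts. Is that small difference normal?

Yes, that's normal. Downsampling to 250 Hz requires filtering out activity near and above 125 Hz to prevent aliasing, which slightly smooths the trace and trims sharp peaks.

Sleep staging relies on activity below about 35 Hz, and spindles lie around 11 to 16 Hz, so your matching spectra and aligned markers show that what you need is preserved. You can use the exported files as they are.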